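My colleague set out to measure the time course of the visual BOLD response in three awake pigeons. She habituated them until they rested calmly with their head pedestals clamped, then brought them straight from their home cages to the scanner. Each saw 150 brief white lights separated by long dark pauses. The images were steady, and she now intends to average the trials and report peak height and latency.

Steady images cannot show that the birds were watching. Comfortable pigeons often fall asleep, which probably shrinks the average, though the loss is unmeasured. I would repeat the session with an eye camera and approved overnight water restriction, supplying 0.2 ml during each light and unrestricted water afterward. No task is necessary, and swallowing scarcely shifts a clamped skull. Avoiding rewards risks losing attention, so accept them, track jaw movements, and measure the primary visual entopallium. She should label the result as light plus water, since regression cannot separate coincident events.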